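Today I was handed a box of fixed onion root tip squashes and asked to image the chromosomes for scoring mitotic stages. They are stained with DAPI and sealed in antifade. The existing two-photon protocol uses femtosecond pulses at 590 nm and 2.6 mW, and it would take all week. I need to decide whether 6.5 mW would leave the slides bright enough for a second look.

The detail that matters is mounted DAPI at 590 nm, for which cubic bleaching is a poor default. I expect a bleaching exponent above 1 but at most 2, and a signal exponent near 1.7. Raising power 2.5-fold should therefore speed fading about 2.5–6 times, rather than 16. With nearly five times fewer frames, my dose at equal counts is at worst about 2.5^(2−1.7), or 1.3 times today's. Those exponents are thinly supported and may differ in my squashes, so I will first compare fading rate divided by signal on spare fields at three powers.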